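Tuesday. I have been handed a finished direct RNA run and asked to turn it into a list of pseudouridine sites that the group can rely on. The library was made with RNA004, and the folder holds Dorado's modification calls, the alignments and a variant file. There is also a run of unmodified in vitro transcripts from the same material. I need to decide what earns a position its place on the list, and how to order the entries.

My instinct is to demand U-to-C errors, but that is an RNA002 habit. This chemistry often barely miscalls real pseudouridine, so I would lose good sites. I won't add Cs to the modified count either, since they could be variants or mismapping. I'll take Dorado's modified fraction at non-variant positions with 20 or more valid reads, subtract the matching 9-mer's rate in the unmodified run, and rank whatever reaches 20%. Only independent evidence earns "high confidence". Other labs' findings are mixed, so I should check with paired modified and unmodified oligos.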